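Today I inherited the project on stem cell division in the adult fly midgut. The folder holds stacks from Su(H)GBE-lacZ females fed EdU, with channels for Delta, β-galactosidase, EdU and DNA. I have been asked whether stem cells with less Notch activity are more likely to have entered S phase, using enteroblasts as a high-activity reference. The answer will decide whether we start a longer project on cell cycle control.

Each intensity in these stacks arises when Notch drives a reporter, β-galactosidase accumulates, and staining adds background on top. With Su(H)GBE-lacZ, enteroblasts rise above that background, but stem cells do not, although they have weak Notch activity. I would therefore be comparing EdU against noise, and could wrongly conclude that the two are unrelated.

I need to repeat the labelling with E(spl)mβ-lacZ, which generally detects that weak activity as well as the much stronger enteroblast response.

First I will prepare flies with the reporter, flies without it, and flies combining it with Notch RNAi under esg-Gal4 and temperature-sensitive Gal80. All will develop at 18°C and spend up to a week at 29°C as adults. Reporter copy number must match between the carriers.

I can keep the same stains, adding esg-driven GFP if I have a spare channel. Small Delta-positive cells will count as stem cells, and adjacent Delta-negative progenitors as enteroblasts. I cannot sort them by lacZ, since both will express it.

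Next I will use a few guts to set the microscope so that stem cells separate from reporter-free tissue, taking a second, lower, cross-calibrated exposure if enteroblasts saturate. I will shrink the three-dimensional masks to keep neighbouring light out. My corrected value will be the cell's mean minus the median of reporter-free cells of that type, and I will plot both populations beside the controls without thresholding.

Before touching the EdU question, I need to see bright enteroblasts, dim stem cells, and loss of the dim signal after RNAi. Since Notch loss leaves stem-like clusters without bright enteroblasts, I also need signal in normal stem cells lying away from bright neighbours.

Only then will I compare EdU-positive and EdU-negative stem cells within each gut. Linearity is unproven, and the stable protein records past transcription, so I will treat any association as provisional and check that it repeats across guts.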